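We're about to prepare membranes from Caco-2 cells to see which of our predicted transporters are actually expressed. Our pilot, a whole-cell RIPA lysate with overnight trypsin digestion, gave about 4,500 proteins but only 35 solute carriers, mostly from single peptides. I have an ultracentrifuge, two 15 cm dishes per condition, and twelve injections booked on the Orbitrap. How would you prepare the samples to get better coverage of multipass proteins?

I'd make carbonate-washed membranes, solubilize them in SDS and digest on S-Traps. Removing abundant soluble proteins should give the biggest gain. Use well-differentiated cells if you want the intestinal phenotype, typically 14 to 21 days after confluence, since many transporters are low before then.

Process each dish separately. Rinse and scrape in cold PBS, pellet, and swell for 15 minutes in 2 mL of 10 mM Tris, pH 7.4, with protease inhibitors. Dounce until most cells are broken, clear at 1,000 g for 10 minutes, and rehomogenize that pellet once. Spin the pooled supernatants at 100,000 g for an hour at 4 °C. Resuspend thoroughly in cold 100 mM sodium carbonate, leave on ice for 30 minutes, spin again and rinse the pellet.

Dissolve in 5% SDS with 50 mM TEAB, using sonication and 30 minutes at 37 °C. Don't boil, because multipass proteins aggregate. Measure by BCA, then reduce, alkylate and load 50 to 100 µg. Digest overnight at 37 °C with trypsin/Lys-C at about 1:20, and include the 50% acetonitrile elution to recover hydrophobic peptides. Without S-Traps, digest in 1% deoxycholate, then remove it by acidification and ethyl acetate extraction before desalting.

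Assuming two conditions, I'd run the four preparations individually by DIA, with 0.5 to 1 µg on two-hour gradients. Spend the other eight injections on high-pH reversed-phase fractions of a pool for depth. If you only need presence in each condition, six fractions per condition by DDA is a good alternative. Chymotrypsin on a separate aliquot helps for targets with few usable tryptic peptides, so check your list by in silico digestion first.

Before using the booking, blot equal protein from lysate and membranes for Na/K-ATPase and GAPDH, keeping the low-speed pellet in case enrichment is poor. Save some digest for targeted PRM of missing or single-peptide candidates, since failing to detect a transporter doesn't establish its absence.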